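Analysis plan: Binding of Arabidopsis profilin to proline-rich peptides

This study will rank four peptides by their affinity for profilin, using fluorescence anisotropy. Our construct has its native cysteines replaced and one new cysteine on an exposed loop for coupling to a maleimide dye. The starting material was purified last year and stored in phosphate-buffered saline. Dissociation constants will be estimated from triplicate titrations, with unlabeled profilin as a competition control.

Titrations will be analyzed only for batches meeting two criteria. First, nonreducing SDS-PAGE must show essentially all monomer before labeling, because surface cysteines can form disulfide dimers that TCEP may leave intact. Reduction will start at 10 mM DTT for 30 minutes at room temperature. Thorough desalting will immediately precede labeling with fivefold excess dye for two hours at room temperature, near pH 7.4. Second, tandem mass spectrometry of tryptic peptides must locate dye exclusively on cysteine. Competition cannot substitute for this, since prolonged reactions label lysines and can still yield responsive probes.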